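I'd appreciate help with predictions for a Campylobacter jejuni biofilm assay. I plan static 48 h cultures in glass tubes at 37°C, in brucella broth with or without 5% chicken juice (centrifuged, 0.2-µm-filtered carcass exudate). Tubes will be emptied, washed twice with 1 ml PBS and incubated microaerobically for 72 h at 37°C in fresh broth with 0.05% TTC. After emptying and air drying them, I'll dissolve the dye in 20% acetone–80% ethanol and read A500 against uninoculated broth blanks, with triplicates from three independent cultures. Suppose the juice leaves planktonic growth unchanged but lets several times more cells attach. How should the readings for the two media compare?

My first question is what the juice does to the glass besides helping cells stick. It leaves a protein film, and I wonder whether that film could make or hold colour by itself. Centrifugation and filtration remove tissue cells and ordinary contaminating bacteria, while two days at 37°C and two washes should leave little soluble reductant or working enzyme with its cofactors. Unreduced TTC is colourless, so merely retaining it adds nothing. The residue would have to rival the reducing activity of living bacteria to explain a severalfold difference, which is unlikely. Any haem pigment left after washing should also be slight. An uninoculated juice tube carried through the procedure would confirm this.

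Next I consider the washes and solvent. PBS removes loose cells, as intended, and brief exposure to air should not kill most of the attached population. The formazan is insoluble in water, so it stays with attached cells when I pour off the broth. Drying kills them, but the colour has already formed. Acetone–ethanol dissolves the dye and could dislodge some denatured protein, though that would matter only if the extract were visibly cloudy, and a quick spin would clear it.

The fresh broth and TTC also do more than stain. Over 72 hours the broth could support regrowth, while TTC at this concentration can restrain growth and accumulating formazan can limit further reduction. These effects may compress the difference. To erase it, both sets would have to reach the same ceiling of wall-bound dye, which seems unlikely when they receive identical broth, one starts with several times more attached cells, and suspended cells are discarded.

I expect clearly higher blank-corrected A500 in the chicken juice tubes, with visibly stronger red deposits on the glass. The increase may well be severalfold, although it need not match the ratio of attached cells exactly.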